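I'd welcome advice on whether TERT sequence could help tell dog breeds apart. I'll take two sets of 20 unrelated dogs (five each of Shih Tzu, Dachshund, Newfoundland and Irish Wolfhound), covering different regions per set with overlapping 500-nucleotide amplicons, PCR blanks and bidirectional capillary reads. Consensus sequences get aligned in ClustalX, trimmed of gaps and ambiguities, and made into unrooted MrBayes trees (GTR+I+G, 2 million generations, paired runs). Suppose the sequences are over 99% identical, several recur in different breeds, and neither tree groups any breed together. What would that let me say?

For a locus to distinguish breeds, it needs variants that are consistently found in one breed and rare or absent in the others. Identity above 99% doesn't exclude that by itself, since a single fixed difference could be diagnostic. Your more telling result is that the same sequences turn up in different breeds.

I would ask whether the lack of grouping could come from MrBayes or the GTR+I+G model. Model choice matters most when sequences are divergent enough for repeated substitutions to obscure their history, or when long branches attract each other. At under 1% divergence there is very little of either. The model is richer than these data need, and weakly supported branches might shift under another method, but no method can separate a Dachshund from a Newfoundland when their sequences are identical. That sharing is visible in the alignment before any tree is built, so changing the algorithm would leave your conclusion intact.

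The pattern also makes biological sense. Most breeds became closed populations within roughly the last two centuries, far too recently to accumulate many new mutations in one gene, and they inherited overlapping sets of older variants. Breed assignment usually works by combining allele frequency differences across many loci. Five dogs per breed won't measure modest frequency differences, and your result applies to the positions retained after trimming, but a sequence that reliably marked a breed should have brought its five dogs together. Seeing the same outcome in separate dogs and different regions adds weight.

You could say that the TERT regions you analysed are highly conserved, share sequences across breeds and do not distinguish these four breeds. For telling them apart, use a genome-wide SNP panel or a set of microsatellites.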